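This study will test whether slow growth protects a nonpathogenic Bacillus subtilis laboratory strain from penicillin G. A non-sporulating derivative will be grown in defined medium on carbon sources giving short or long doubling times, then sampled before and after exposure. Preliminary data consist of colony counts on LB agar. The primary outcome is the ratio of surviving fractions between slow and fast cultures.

Surviving fractions will come from most probable number counts, because rich agar may miss most wall-damaged survivors of fast growth and thereby exaggerate protection. Washed samples will be diluted tenfold to extinction, in five series, in their own antibiotic-free treatment medium. Once no additional wells grow, we will read counts from standard tables and divide each by its pretreatment value.

Evidence for this bias comes mainly from E. coli, so all samples will also be plated. Colony counts will be accepted only for conditions in which they match liquid recovery.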